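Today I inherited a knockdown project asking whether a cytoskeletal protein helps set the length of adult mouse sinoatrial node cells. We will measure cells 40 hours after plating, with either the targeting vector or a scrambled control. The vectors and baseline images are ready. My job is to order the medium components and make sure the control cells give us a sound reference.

Use 20 µM (S)-nitro-blebbistatin throughout, so that my controls keep their length and spindle fraction. With the usual 10 mM butanedione monoxime, they would shorten and ball up like unsupplemented cells, obscuring any knockdown effect, while a few pristine ones falsely reassured me. Standard blebbistatin at about 6.5 µM protects length but loses some spindles.

Reports elsewhere are mixed, so I will first split isolations among these options and no drug. At 0 and 40 hours, I will sample random wide fields for midline length and the elongated percentage of all cells, including round ones.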